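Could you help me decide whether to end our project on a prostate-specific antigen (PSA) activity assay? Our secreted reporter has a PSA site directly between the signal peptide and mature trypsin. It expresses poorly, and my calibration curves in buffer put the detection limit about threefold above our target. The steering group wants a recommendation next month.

Postpone the decision, because your detection limit may reflect the missing acidic propeptide. Omitting it can reduce expression and cut activity roughly fourfold, making a good site look poor. Rebuild as signal peptide, entire trypsinogen propeptide, PSA site and mature trypsin, with cleavage exposing the exact mature N-terminus. Evidence is limited, so compare both versions side by side, recording yield and activity per milligram separately. Then repeat the calibration and base your recommendation on that. Check real samples too, since enterokinase activates this design and serum inhibitors can block PSA.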